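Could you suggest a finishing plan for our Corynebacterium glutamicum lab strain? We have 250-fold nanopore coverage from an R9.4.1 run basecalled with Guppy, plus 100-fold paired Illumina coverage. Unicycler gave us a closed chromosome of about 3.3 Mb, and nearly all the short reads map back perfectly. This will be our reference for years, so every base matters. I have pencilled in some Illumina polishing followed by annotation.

Run medaka on that chromosome before any Illumina polishing, however clean it looks. Good short-read mapping can hide errors in repeats, because reads simply align to another copy. That is probably one reason short-read polishing alone tends to leave a few dozen mistakes.

First, look up your Guppy version and accuracy mode, pick the corresponding medaka model, and do a single pass with the nanopore reads. Expect the sequence to get much worse, possibly by a couple of thousand errors. You are exchanging a few hard problems for many easy ones, mainly miscounted homopolymers.

Second, feed that output to NextPolish with your Illumina pairs for four rounds. The first does most of the work, and you should end with something like half a dozen errors. Check that Illumina depth holds up along the chromosome, since thin stretches may keep medaka's indels.

Third, make a NextPolish-only version for comparison, as I cannot promise the same gain in Corynebacterium. Wherever the two finished sequences differ, view both kinds of reads, then annotate the better supported version.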